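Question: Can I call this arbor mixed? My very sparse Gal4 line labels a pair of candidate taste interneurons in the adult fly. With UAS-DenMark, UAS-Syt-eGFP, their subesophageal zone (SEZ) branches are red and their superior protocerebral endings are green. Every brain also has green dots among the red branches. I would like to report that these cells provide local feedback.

Best answer: This reporter can produce green SEZ staining unrelated to the driver, so even sparse, consistent labeling may show false outputs. Cross your reporter stock to flies without Gal4, then stain and image the progeny identically alongside your samples. Count only dots that follow your cells' branches and clearly exceed those controls. Meanwhile, say the labeling suggests SEZ input and protocerebral output, and explain why you left the dots uninterpreted. Evidence for the artifact is limited, and a blank control SEZ would remove the worry.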